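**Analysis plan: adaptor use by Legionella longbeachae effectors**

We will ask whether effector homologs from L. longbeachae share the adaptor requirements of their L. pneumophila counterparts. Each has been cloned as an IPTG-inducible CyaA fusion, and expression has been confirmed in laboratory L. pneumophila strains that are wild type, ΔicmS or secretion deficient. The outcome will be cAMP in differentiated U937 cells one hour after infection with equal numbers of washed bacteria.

Export from a ΔicmS strain reflects both the missing adaptor and the amount of DotL remaining. This coupling protein is degraded in the mutant on entry into stationary phase, which depresses even adaptor-independent export. Phase-matched post-exponential cultures could therefore make homologs seem to share a requirement they lack.

We will analyze only cultures induced in early exponential phase for about 2.5 hours and harvested in late exponential phase, when Dot/Icm is already active. Hourly DotL blots of equal cell amounts will set the cutoff, since timing cannot be assumed for our strain background. At harvest, density must still be increasing and mutant DotL must match wild type.

For each fusion, we will subtract the secretion-deficient cAMP value from the mutant and wild-type values, then divide the former by the latter. A valid run requires a RalF ratio near one and a much lower SdeA ratio. If RalF falls despite equal expression, we will repeat the run with an earlier harvest before comparing homologs.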